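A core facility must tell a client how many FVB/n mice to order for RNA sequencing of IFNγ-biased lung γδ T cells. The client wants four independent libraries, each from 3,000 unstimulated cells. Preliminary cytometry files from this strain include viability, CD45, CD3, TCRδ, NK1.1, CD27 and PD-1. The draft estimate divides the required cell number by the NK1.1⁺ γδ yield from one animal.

Begin with what that yield contains. Let p be the CD27⁺ share of γδ cells, and let a and b be the NK1.1⁺ proportions among CD27⁺ and CD27⁻ cells. The CD27⁺, IFNγ-biased share of an NK1.1 gate is

Q = pa / [pa + (1 − p)b].

Thus Q exceeds p only when a exceeds b, as in C57BL/6J. In FVB/n the inequality flips, because NK1.1 favors CD27⁻, IL-17-biased cells, notably Vγ6⁺ cells. Since p is already below one half in lung, the proposed libraries would chiefly represent the wrong population.

Therefore, both sort and budget on CD27. Measure p using a fluorescence-minus-one boundary. With N sorted γδ cells per animal, roughly 5,000,

mice per library = 3,000 / (Np).

Round up, multiply by four and allow for losses. Requiring NK1.1 as well would multiply the order by about 1/a without any demonstrated improvement.

Supporting evidence is modest, so calculate a and b from the client's files. CD27 indicates only a bias, so confirm enrichment by staining stimulated pilot fractions for IFNγ and IL-17A before ordering.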